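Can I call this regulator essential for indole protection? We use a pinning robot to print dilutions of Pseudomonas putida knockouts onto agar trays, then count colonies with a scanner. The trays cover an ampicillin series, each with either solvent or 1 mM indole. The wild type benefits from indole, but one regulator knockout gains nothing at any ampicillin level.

Calling it essential now could mistake a shifted indole response for an absent one. Your trays vary only ampicillin, and the knockout may need less indole or more. At similarly inhibitory ampicillin doses, print 0, 0.05, 0.1, 0.25, 0.5, 1 and, if tolerated, 2 mM indole, enclosing concentrations separately. Divide counts by matching antibiotic-free counts and compare with zero indole. Repeatable improvement anywhere rules out strict dependence. Only a flat curve, rescued by complementation, supports it within that range. Evidence for shifts is qualitative, so measure yours.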